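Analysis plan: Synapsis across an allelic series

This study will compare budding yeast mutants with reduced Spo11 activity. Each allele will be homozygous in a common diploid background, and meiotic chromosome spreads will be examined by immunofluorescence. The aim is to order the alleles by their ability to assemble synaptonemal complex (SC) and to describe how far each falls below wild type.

A quick ranking from cells accumulated by long ndt80Δ arrest could label a severe allele as mild. Extended prophase lets some hypomorphs form SC in most nuclei, probably through additional breaks, but does little for others. Normalizing to arrested wild type cannot correct a gain that differs by allele.

The primary analysis will therefore include only NDT80 cultures without prophase blocks, sporulated at one temperature. Pilot time courses will fix each strain's harvest at its peak of Red1-positive nuclei and SC.

At least 100 nuclei per sample will be selected by Red1. Zip1 patterns will be classed as absent (zero or one line), partial (two or more), or full (lines throughout). The primary outcome will be (partial + full) / Red1-positive nuclei, and the secondary outcome will be full / (partial + full).

We will check the order against adjacent time points and physically measured crossovers in matching unarrested cultures. Any arrested samples will be reported separately. This includes brief SK1 arrests, whose bias has not been established.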